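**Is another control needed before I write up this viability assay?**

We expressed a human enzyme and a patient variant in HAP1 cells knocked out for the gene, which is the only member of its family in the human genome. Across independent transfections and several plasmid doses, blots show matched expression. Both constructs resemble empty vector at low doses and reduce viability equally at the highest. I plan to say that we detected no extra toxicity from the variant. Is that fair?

Yes. Equal toxicity can mislead when the host expresses a paralog doing the same job, because added wild type may then become toxic and conceal a harmful variant. That situation calls for repeating the comparison with the paralog knocked down. Your gene has no other family members, so there is no paralog to deplete. Normalize to empty vector, compare the constructs at each dose, and report the difference with its confidence interval. Keep your proposed wording, since it describes this assay without claiming that the variant is benign in patients.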